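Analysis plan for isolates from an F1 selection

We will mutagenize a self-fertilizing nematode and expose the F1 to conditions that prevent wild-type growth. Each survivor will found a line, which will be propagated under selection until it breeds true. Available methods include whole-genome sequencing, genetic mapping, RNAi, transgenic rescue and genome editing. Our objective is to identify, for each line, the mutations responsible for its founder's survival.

Our primary sample will be the earliest unbackcrossed stock, analyzed with heterozygous calls retained, even when the established line breeds true and one gene rescues it.

A founder may be heterozygous for two recessive loss-of-function mutations in one complex or pathway. Selection can fix the one that suffices when homozygous, allowing a lethal or sterile partner to be purged. Unless selection or linkage maintains it, carriers fall to 2/(2^n + 1) of fertile animals after n selfing generations, or about 6% after five. Listing only late homozygous variants would then undercount the genes.

1. We will freeze each founder's first descendants, save their DNA and sequence it alongside the parent. Later stocks will serve for comparison, and disappearance will never disqualify a variant.

2. We will keep missense, nonsense, splice and frameshift calls of either zygosity, including those in essential genes. We will neither require allele fractions near 0.5 nor presume gain of function.

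3. We will shorten the list by mapping, then knock down every candidate in wild type under selection, continuing after any known gene scores. Partial knockdown may expose essential genes, but negative results will exclude nothing.

4. We will recreate the leading allele in a clean background and test both zygosities. If the heterozygote reproduces the founder's phenotype, we will accept dominance and stop. If a wild-type transgene rescues and RNAi mimics the mutant, we expect heterozygotes to fail, which will prompt a partner search.

5. We will compare double heterozygotes with each single heterozygote at the original dose, scoring many animals because survivors may be scarce and scrawny. Survival of only the double will support an interaction.

6. We will balance lethal or sterile alleles and genotype stocks after thawing.

Evidence for partner loss is limited and its frequency unknown, so any two-gene claim will depend on these reconstructions.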